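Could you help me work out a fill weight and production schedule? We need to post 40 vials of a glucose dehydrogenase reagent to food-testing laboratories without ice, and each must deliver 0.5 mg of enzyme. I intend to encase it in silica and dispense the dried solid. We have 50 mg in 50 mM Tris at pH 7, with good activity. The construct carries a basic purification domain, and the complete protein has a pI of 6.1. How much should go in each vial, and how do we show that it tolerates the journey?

Most people would add silica precursor straight to the Tris stock, then try magnesium if little solid appeared. That could leave you with nothing to dispense. At an overall pI of 6.1, particles may stay too small to filter, despite the basic domain. Magnesium can add precipitate while leaving most enzyme behind, making powder weight a poor guide to dose.

1. Make 50 mM glycine at pH 7.4 your first choice, removing the Tris and using no additives. It can capture nearly all of such a protein. Follow the pH, because glycine holds it only weakly here.

2. Confirm that choice before committing the stock, since the evidence is narrow and the mechanism unproven. Prepare 1 mL samples at 1 mg/mL in glycine, in Tris, and in Tris with 20 mM calcium chloride as a fallback. Include enzyme-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50.

3. Wait an hour, pellet at 14,500 × g and rinse with water. Assay the liquids and calculate capture as 1 − (enzyme mass in supernatant and rinse)/(starting mass).

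4. Process 35 mg in the best condition. Collect on 0.7 μm glass fibre, assay the filtrate, wash, and allow 24–48 hours for drying. Good capture should give roughly 90–120 mg of powder.

5. Release a weighed sample for an hour, using 1 mL per milligram of a 1:1 mixture of 50 mM Tris, pH 7, and 190 mM sodium fluoride, pH 2.9. Then exchange the buffer. You and your recipients will need hydrofluoric acid precautions.

6. Provisionally allow 1.9 mg per vial, assuming about 0.27 mg of enzyme per milligram. Check recovery against input, and set the final fill from your measured value.

7. Expose powder and untreated solution to 37 °C for a week and, separately, 95 °C for 2.5 hours. Before posting, compare both with unstressed enzyme by activity, SDS-PAGE, circular dichroism and light scattering.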